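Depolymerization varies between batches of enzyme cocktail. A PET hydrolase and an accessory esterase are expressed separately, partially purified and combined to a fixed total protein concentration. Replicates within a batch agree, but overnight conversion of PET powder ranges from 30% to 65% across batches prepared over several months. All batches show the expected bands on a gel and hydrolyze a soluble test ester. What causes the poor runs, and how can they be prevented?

The likeliest cause is a varying dose of active PET hydrolase. Total protein includes host contaminants and inactive enzyme, and neither check reveals this: a gel shows presence, and the accessory or host esterases can hydrolyze the soluble ester.

Run a good and a poor batch together on one powder lot, then supplement the poor one with each enzyme separately from a good preparation.

- If PET hydrolase restores conversion, it was underdosed. Assay each preparation alone on PET for one to two hours, in a range where product scales with dose, and blend by that activity.
- If esterase restores it, and the poor runs accumulate MHET, dose the esterase by its activity on MHET.
- If esterase lowers conversion, it may be hindering the hydrolase before MHET removal pays off. Not every pair does this, so check overnight conversion at several esterase doses, including zero, with hydrolase fixed, then standardize the ratio.
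- If neither helps and the poor batch also slows the good one, suspect inhibitory carryover or proteases. Exchange both enzymes into the same buffer, and add a purification step if that fails.
- If the batches now perform alike, look at powder lot, temperature and pH control in the earlier runs. Reserve one sieved lot and use enough buffer to absorb the released acid.

Check whether poor conversion tracks storage time, too. Keep the enzymes separately in single-use aliquots at −80 °C, and accept each new cocktail only if its overnight PET conversion is within about 10% of a frozen reference run alongside.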